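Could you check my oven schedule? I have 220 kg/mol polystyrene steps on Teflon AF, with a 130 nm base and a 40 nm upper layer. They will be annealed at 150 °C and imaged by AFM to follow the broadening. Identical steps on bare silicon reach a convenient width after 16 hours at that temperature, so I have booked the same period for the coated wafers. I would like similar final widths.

Your chains are long and your mean thickness is only 150 nm, so sliding on the fluoropolymer will carry most of the flow. Although gentle levelling suppresses slip, polystyrene's slip length b still plateaus near 300–350 nm above roughly 100 kg/mol. Its scale is monomer size times monomers between entanglements, and a few tens of nanometres would describe only short chains. Divide the silicon time by 1 + 3b/h₀, using h₀ = 150 nm and b ≈ 330 nm. That factor is nearly eight, so aim for about two hours, and scan one sample earlier to check.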